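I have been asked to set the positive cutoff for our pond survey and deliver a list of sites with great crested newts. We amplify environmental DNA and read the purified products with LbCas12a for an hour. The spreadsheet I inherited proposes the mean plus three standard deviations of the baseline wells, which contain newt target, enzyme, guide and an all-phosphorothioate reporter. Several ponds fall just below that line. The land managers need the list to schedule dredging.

My list depends on whether those baseline wells represent uncut reporter, and they probably do not. They contain activated LbCas12a, which still cleaves phosphorothioate strands. The extra fluorescence would raise the cutoff and could make an occupied pond look empty. Switching to 2′-O-methyl would leave me with the same problem.

I need locked nucleic acid (LNA) at every nucleotide. A cheaper, partly locked strand would just be cut more slowly or at favored sites. The evidence covers only a few short oligonucleotides, and labs do not all agree, so I will verify protection here.

1. I will order the fully LNA reporter with the same dye and quencher as our DNA reporter.
2. I will activate the enzyme strongly, using 50 nM LbCas12a, 50 nM guide and 20 nM newt target at 37 °C.
3. I will put the LNA, phosphorothioate and DNA reporters in separate wells at 200 nM, with and without target, and read for two hours.
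4. I will compute each cleaved fraction as (F − F0)/(Fmax − F0). F is the reading with target, F0 is that reporter without target, and Fmax is an equimolar, fully digested DNA reporter with matching labels. LNA must stay within noise of zero while DNA rises strongly. This also measures our phosphorothioate leak, for which I have no general rate to borrow.
5. I will run a time course with 500 nM reporter, stop aliquots at 65 °C for 10 minutes, and separate them on 20 percent polyacrylamide with 8 M urea. I need a lasting full-length band and no shorter products.

Then I can rerun the plates with the verified LNA strand as the uncut control, set the cutoff from target-free blanks containing our ordinary DNA reporter, and score every pond again. Until then, I will report the borderline sites as unresolved. If we ever move to crude extracts, I will repeat the protection check.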